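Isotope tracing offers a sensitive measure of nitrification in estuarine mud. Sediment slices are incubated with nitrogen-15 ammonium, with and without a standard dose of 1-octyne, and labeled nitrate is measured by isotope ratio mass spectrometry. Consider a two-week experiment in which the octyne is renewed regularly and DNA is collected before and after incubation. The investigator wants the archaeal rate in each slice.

Assigning all labeled nitrate formed under octyne to archaea can inflate their rate many times over and create a false vertical gradient. Sediment bacteria may remain partly active, to differing degrees among slices, and their nitrate carries the same label. First test whether bacterial amoA increased in the octyne vessels. Where it rose alongside nitrate, model both groups' growth and nitrate production across treatments, fitting the degree of inhibition for each slice before calculating shares. Without evidence of effective inhibition, even a precise isotope rate is only an upper limit on archaeal activity.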